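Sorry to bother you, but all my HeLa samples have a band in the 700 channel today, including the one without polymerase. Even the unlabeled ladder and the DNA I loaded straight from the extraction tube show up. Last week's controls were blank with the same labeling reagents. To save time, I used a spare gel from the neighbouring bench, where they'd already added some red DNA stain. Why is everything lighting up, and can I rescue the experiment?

The red stain in the borrowed gel is almost certainly showing up in your 700 channel. Your ladder and untouched DNA never met the labeling reagents, so their signal points to the gel, and your reactions are probably fine.

If you have any of the reactions left, run them on a fresh, stain-free gel. Wash the tank, tray and comb and use fresh buffer, since stain carries over. Include the unlabeled ladder and no-polymerase control, which should both be blank again. Scan for your label first, then stain for total DNA.

If you loaded everything, rescue depends on your label. An 800-channel label may still be readable, provided the unlabeled lanes are blank in that channel. If your label is also read at 700, ask your neighbours which stain they used and try several 30-minute washes in buffer, protected from light. Genomic DNA will stay put, but some stains bind too tightly to wash out. Trust the result only if the unlabeled DNA goes blank, and treat it as qualitative.

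Otherwise, repeat the labeling from your extracted DNA, which saves growing more cells. Loading only half of each reaction will leave you a spare for next time.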